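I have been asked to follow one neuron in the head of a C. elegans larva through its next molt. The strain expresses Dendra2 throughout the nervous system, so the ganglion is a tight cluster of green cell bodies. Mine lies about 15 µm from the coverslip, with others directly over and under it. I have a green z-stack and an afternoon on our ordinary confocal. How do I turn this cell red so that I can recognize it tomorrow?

My first thought is 405 nm, but that converts along the whole light cone, including those neighbors. Primed conversion needs blue and red together, and it stays within roughly 4–8 µm axially without beam-separating optics. The objective matters most, so I need NA 1.30. I will scan inside the soma at about 2 µs per pixel, with 473 nm at 2–4 µW and 635 nm at 1–2 mW on simultaneously. Worm neurons are small, and those widths come from gels, so I must check side views for red neighbors.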